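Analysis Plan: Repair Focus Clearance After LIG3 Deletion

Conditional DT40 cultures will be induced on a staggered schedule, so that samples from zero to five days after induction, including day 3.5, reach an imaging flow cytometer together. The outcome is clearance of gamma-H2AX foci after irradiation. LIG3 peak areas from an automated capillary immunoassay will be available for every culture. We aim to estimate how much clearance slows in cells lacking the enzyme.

Cultures will be classified as depleted by ligation activity. A capillary peak depends on antibody binding, just as a western band does, and the band outlasts the collapse of activity on days 2 to 3. Requiring a negative immunoassay would favor cultures already in apoptosis, which starts around day 4 and itself generates gamma-H2AX.

Whole-cell extract from an unirradiated portion of each culture will be incubated with cohesive-ended linear plasmid. We will calculate products/(products + linear substrate) and calibrate against diluted uninduced extract. This reaction predominantly measures LIG3, although LIG1 and LIG4 sustain repair inside cells.

The primary contrast will compare uninduced cultures with those showing minimal joining and baseline apoptosis, expected at days 3 and 3.5. A remaining peak will not exclude a culture. Because laboratories disagree on how general this behavior is, we will verify the timing locally and check specificity with extract lacking LIG1 and LIG4.

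Normal clearance will not be treated as failed depletion. Conclusions will require confirmation in null cells maintained by a substitute mitochondrial ligase.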